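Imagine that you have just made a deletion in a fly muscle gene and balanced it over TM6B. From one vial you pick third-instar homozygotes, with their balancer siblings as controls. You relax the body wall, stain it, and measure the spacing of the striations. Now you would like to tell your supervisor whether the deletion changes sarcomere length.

First, replace those controls. TM6B carries Tubby, which itself shortens sarcomeres. Next, remember that bigger third instars have longer sarcomeres, so raw averages can confuse growth with a muscle defect. Choose one muscle, say VL3, measure its full length, and compare larval averages using only fibres within a preset shared range, such as 400–500 µm. Labs disagree about the size trend, so plot sarcomere length against fibre length yourself. Finally, watch your mutants crawl, because less contraction can mean longer sarcomeres even at equal size.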